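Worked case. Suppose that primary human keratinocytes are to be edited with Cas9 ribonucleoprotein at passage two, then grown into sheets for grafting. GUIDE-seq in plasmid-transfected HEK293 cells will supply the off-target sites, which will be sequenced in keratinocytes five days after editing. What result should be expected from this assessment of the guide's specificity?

Observe that one system selects the questions and another answers them. Such a design can expose the first system's false alarms, but leaves its omissions hidden.

The HEK293 sites may all prove negative, making the grafts seem freer of mutations than they are. In blood progenitors, a wholly negative set of cell-line hits can coexist with editing at sites identified only by prediction, perhaps reflecting incomplete tag capture and differences in chromatin, repair or delivery. That evidence is slender, and gives grounds only to suspect the same in skin cells.

The check is to sequence both classes of candidate in the keratinocytes themselves. Add all sites from a genome-wide search allowing three mismatches in the 19 PAM-proximal bases. Deep-sequence the combined panel under graft-editing conditions with matched controls, and confirm low signals in independent donors before describing the guide as highly specific.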